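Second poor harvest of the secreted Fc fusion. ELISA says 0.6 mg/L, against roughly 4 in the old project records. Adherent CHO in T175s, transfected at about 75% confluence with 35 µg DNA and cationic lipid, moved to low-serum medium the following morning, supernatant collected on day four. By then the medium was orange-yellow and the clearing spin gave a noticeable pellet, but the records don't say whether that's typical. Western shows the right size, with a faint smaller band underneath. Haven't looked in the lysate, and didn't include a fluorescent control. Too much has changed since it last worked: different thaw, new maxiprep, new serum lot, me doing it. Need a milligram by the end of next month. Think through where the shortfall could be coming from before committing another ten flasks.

My best bet is poor delivery or lipid toxicity, compounded by exhausted medium. The faint smaller band suggests some clipping, but hardly a sevenfold loss.

- Delivery could be down because of the thaw, the prep or my handling. I'll check mycoplasma, run the maxiprep uncut and digested, and make sure complexes form without serum.
- The color and pellet suggest acidification and cell death. Removing complexes after five hours, adding more medium, and harvesting and refeeding every two days should help.
- Retention is less likely with a previously productive construct, but I'll blot the lysate.

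First I'll rerun the ELISA at several dilutions, with old material if any survives. Then I'll use six-well plates at 2 µg DNA per well, including 10% GFP plasmid, to compare old and new DNA if available, two lipid ratios and another serum lot, measuring titer and viability (floating cells included) on days two and four.

Few green cells would implicate delivery, early death toxicity, and good GFP with a stalled titer the production conditions. In that last case I'll try 32°C from day one.

Lipofection can trigger apoptosis, so if early death persists I'll try the pan-caspase inhibitor Q-VD-OPh at 10, 30 and 100 µM, present from 20 minutes before the complexes until 48 hours. It may not help in CHO, so I'll compare titer against matched DMSO before scaling up.

Allowing for 70% recovery, a milligram needs 2.4 L now, versus 360 mL at the old titer, so ten unchanged flasks won't do. Without a clear improvement in two weeks, I'll move to ExpiCHO or outsource it.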